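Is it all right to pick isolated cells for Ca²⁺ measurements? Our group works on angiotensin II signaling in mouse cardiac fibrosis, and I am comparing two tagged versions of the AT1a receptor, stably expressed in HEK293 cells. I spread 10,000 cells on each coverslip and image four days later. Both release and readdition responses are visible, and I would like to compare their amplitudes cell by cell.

Outline your well-separated cells as planned, using the same selection rules for both receptors. Sparse growth is a concern in primary adult mouse cardiac fibroblasts, which become myofibroblast-like over several days on glass and can lose angiotensin II-evoked entry. You are using HEK293 cells, which do not undergo that fibroblast transition, so there is no reason to crowd them into a patch. Keep plating and culture age matched, check that receptor expression is comparable, and compare baseline-subtracted release and entry amplitudes across independent cultures.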